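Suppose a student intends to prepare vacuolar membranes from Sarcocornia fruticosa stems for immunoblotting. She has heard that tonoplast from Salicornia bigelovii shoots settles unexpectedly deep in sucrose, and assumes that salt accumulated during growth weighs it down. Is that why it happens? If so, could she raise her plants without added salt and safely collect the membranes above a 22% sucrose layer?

Withholding salt offers no such assurance. After an overnight sucrose gradient, S. bigelovii shoot tonoplast lies at 26–31% sucrose, an estimated 1.12 g/mL, whether the plants received seawater salinity or no added salt. A 22% layer is only about 1.09 g/mL, so collecting above it risks missing much of that membrane.

The reason is unsettled. The membrane may be rich in protein, or sucrose may enter the vesicles during grinding or the long spin, in which case another protocol could shift the band. Following a marker works under either explanation, which is why those shoots are handled by pooling the V-ATPase peak from a continuous gradient.

Dense banding has not been established in Sarcocornia. The student should therefore spin one aliquot on her 22% step and blot equal proportions of the upper band, underlying layer and pellet for V-ATPase, plasma membrane H⁺-ATPase and thylakoid PsbA. If most V-ATPase stays on top with little contamination, she keeps the step. If not, she runs a continuous 20–45% gradient (100,000 × g, 14 hours, 4°C) and pools its V-ATPase peak.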